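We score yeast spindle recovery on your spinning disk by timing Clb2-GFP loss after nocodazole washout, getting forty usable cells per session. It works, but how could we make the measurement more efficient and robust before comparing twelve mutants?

Add a checkpoint readout before building all twelve strains. Clb2 loss shows only APC/C activation, and even wild-type cells can often slip out after washout before kinetochores finish reattaching. Pilot Mad2-GFP with Clb2-mCherry, scoring slippage if a Mad2 focus exceeds G1 levels when Clb2 starts falling.

Then I'd aim for more independent cultures per session, since day-to-day variation will probably matter more than cell number.

- Use a concanavalin A coated multiwell chamber to image four mutants plus wild type together, repeating each on three days with shuffled positions.
- Wash out on the stage at constant temperature, recording each well's start time.
- Take stacks at several positions every three minutes, using low power and 2×2 binning. Mad2 needs about eleven planes, 0.3 µm apart.
- Automate scoring of degradation onset and time to half-maximal nuclear Clb2, keeping cells that never degrade it as censored observations. Report slippage and partial degradation separately.

Spc42-mCherry in your Clb2-GFP strains also helps, since pole separation distinguishes slow assembly from delayed mitotic exit, or from a checkpoint defect that looks like fast recovery. It doesn't establish attachment.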